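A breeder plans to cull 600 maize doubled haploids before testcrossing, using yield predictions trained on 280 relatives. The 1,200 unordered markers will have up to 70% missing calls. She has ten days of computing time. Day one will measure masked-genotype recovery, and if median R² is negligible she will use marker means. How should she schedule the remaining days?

Model answer: The schedule branches on how well single values are reconstructed, although the final task pools them. Tests of that sort can understate usefulness, probably because pooling gathers up signal that is scarcely visible in any one value. Day one is thus liable to steer her to means, which shrink differences among lines, and she may cull some that a better model would keep.

She should remove the branch. Negligible R² does not imply negligible benefit, and multivariate imputation generally gains most over means where missingness is heavy and recovery poorest. Allow roughly five of the remaining nine days to impute all 880 lines together by random forest, without phenotypes, switching to the much faster expectation maximization if necessary. Spend three comparing yield prediction against mean filling on identical, repeated folds. On the last day, cull using the winner.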